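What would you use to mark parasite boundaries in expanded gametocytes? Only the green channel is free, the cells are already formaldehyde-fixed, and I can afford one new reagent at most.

I'd buy DyLight 488 NHS ester and dilute it in 3% BSA/PBS. It works after formaldehyde fixation and needs no antibody. In P. falciparum blood stages, it outlines the red cell membrane, parasite plasma membrane and nuclear envelope when BSA is present, whereas in plain PBS it emphasises protein-dense structures. Assuming these are Plasmodium gametocytes in U-ExM, I'd do the following.

1. Dissolve the dye in anhydrous DMSO and freeze dry, single-use aliquots.
2. After denaturation, wash the gel well in PBS, since leftover Tris consumes the ester. Leave out glycine too.
3. Block in 3% BSA for 30 minutes, then apply any primaries and wash.
4. Stain at 10 µg/mL in 3% BSA/PBS, with any secondaries, for 2.5 hours at room temperature, rocking in the dark. BSA must be in the dye solution itself, as blocking alone won't give the outlines.
5. Wash three times for 10 minutes in PBS with 0.1% Tween, then expand fully in water.
6. Image thin optical sections and trace edges in individual slices, because projections obscure them.

Gametocytes and other dyes may behave differently, so try spare pieces with and without BSA first, judging edge contrast rather than brightness. The thin rim of red cell around a mature gametocyte can be hard to distinguish from the parasite. If tubulin is already in your panel, the subpellicular microtubules help confirm the edge in P. falciparum stages II to IV, though they largely disappear in stage V.

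If you already have NHS ester in another channel, try that in BSA before buying. If that fails, or you specifically need a lipid stain, spend the purchase on BODIPY FL ceramide instead, at around 2 µM overnight. It depends on how much lipid survived, which is less certain with formaldehyde alone, particularly after detergent. It also labels host and internal membranes.

If you need a specific outline for automated segmentation and already own a compatible green secondary, choose an antibody against GAP45, which marks the inner membrane complex just beneath the plasma membrane. That is best in mature gametocytes, as the complex only partly surrounds early stages. Ask for a test aliquot, since not every antibody works after denaturation.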